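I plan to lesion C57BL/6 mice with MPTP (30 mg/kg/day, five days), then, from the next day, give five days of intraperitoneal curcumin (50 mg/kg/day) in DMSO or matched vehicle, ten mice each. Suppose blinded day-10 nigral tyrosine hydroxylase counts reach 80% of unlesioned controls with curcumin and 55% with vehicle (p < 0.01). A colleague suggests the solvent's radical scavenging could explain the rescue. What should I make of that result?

Let's start by imagining that curcumin does nothing. DMSO does scavenge radicals, so it could conceivably protect some neurons. But both lesioned groups receive the same amount on the same schedule, and we would then expect similar counts in both. Any solvent benefit is already included in the 55%. To explain the extra 25 points, DMSO would have to act very differently in the two groups, and matching gives us no reason to expect that. It might assist curcumin's delivery or action, but the difference would still depend on curcumin.

Next we can ask whether curcumin simply reduced the toxic insult. That would be a serious concern if we gave the two together, because altered conversion of MPTP to MPP+ or altered uptake can look like protection. Here treatment starts the day after the last dose, when conversion is over and most MPP+ has cleared, so this is unlikely to explain such a large gap.

Finally, what do we actually count? A neuron registers only if it contains enough tyrosine hydroxylase to stain. MPTP can suppress the enzyme in living neurons, so at day 10 some of the missing cells may still be present. Curcumin could raise the count by keeping cells alive, by maintaining or restoring their enzyme, or both. Restored expression could account for a substantial part of the gap, which limits how we describe the benefit without making it a solvent effect.

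We should read the result as a real effect of curcumin in this vehicle: 25 percentage points more tyrosine hydroxylase-positive neurons, removing about 56% of the deficit seen with vehicle. Your colleague's explanation doesn't account for it, and we need no extra solvent arm to say so. To claim lasting neuronal survival as well, we would add stereological counts of total Nissl-stained neurons and a later time point.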